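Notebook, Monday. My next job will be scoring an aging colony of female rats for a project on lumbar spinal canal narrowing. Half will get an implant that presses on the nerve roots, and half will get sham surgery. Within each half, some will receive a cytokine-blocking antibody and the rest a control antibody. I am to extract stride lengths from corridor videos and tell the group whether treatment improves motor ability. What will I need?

I need a performance test. In female mice with 12 weeks of neck cord compression, Mir21 knockouts step shorter than wild types yet swim faster and last longer on a rotating rod. I can't assume that of rats, but the same reversal would have me rejecting a useful antibody.

I'll add one swim, measuring speed away from the walls, and one paw withdrawal session with filaments suited to rats. Both sham groups will take part, revealing treatment effects without injury. I'll compare strides at matched speed. If swimming agrees, I'll keep using gait. If not, I'll report the two separately.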